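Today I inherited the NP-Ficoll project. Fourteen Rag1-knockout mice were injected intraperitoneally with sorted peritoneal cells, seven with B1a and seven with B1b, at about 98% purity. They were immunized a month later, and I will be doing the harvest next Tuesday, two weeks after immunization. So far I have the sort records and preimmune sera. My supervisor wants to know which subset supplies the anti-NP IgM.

The purity figure only tells me what went in. By simple arithmetic, a 2% contaminant that expands ten times more than its neighbors ends up near 17%, and B1a cells may also lose CD5. My B1a mice could respond well because of B1b cells they now carry, and neither a seven-against-seven test nor IgM per total B cell would reveal it.

So on Tuesday I need serum and a counted lavage from each animal, under the same ID. I will identify B1 cells as CD19-positive, IgM-high, IgD-low, CD43-positive and CD23-negative, then place the CD5 boundary using a staining control and an untouched wild-type mouse. Multiplying live cell yield by each subset's share of live cells gives two numbers per recipient.

I will graph those by group first, then graph anti-NP IgM against each, checking Spearman correlations within groups and whether total B1 number predicts just as well. Not every lab sees grafts shift, and the evidence is modest, so I have to look. If mine kept their phenotype, the plain group comparison stands.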